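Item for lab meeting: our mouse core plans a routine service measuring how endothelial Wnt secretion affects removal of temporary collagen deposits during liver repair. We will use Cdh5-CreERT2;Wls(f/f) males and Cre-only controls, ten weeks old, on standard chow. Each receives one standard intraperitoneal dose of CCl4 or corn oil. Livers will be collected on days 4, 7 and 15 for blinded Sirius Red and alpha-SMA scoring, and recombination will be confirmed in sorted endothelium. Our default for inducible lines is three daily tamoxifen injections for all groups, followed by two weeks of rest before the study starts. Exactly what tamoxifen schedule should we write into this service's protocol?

Inducing first and resting for two weeks allows recombination to finish and tamoxifen to clear. For a repair study, this works provided that the deletion leaves the initial injury unchanged, so that both genotypes have comparable deposits to remove.

CCl4 causes injury only after activation, chiefly by CYP2E1 in pericentral hepatocytes. Expression of that enzyme depends on beta-catenin signalling, maintained by Wnts from central vein and nearby sinusoidal endothelium. Deleting endothelial Wls cuts off that supply. After two weeks, mutants would therefore be expected to have much less CYP2E1, suffer less necrosis and deposit less collagen. Low Sirius Red and alpha-SMA scores could then look like faster clearance when there was simply less to clear. Neither Cre-only controls, corn oil groups nor confirmation of recombination would separate these explanations.

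Deletion must consequently follow the injury. CCl4 activation is largely over within a day, necrosis peaks at about one to two days, and stellate cell activation and collagen deposition build over the next few days. Starting tamoxifen at 48 hours leaves the insult intact and should reduce Wnt secretion around the time that resolution begins. Day 4 then serves as an approximate baseline, with days 7 and 15 measuring removal.

This timing puts tamoxifen in the liver during repair, but every group receives it and the controls also carry Cre. Recombination might be slower or less complete in injured liver, but the planned endothelial sorting will reveal that. Both concerns are more manageable than unequal injury.

The default schedule carries a serious risk of reporting protection from CCl4 as altered repair. The protocol should instead specify tamoxifen at the core's usual dose, typically 75 mg/kg intraperitoneally, at 48, 72 and 96 hours after CCl4 or oil in all groups, with the day 4 cohort collected in place of its third injection. As a precaution, centrilobular injury area should be compared on the day 4 sections to confirm that the genotypes started alike.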